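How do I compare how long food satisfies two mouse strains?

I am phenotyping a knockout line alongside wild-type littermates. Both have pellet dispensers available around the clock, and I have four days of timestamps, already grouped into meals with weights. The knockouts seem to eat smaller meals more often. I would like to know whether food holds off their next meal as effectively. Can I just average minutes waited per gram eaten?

Best answer: That average could make your knockouts look more satisfied simply because their meals are smaller. It ignores leftover food and credits baseline waiting to the meal.

Instead, track fullness x from zero after a long pause. Add each meal's grams, and across each gap replace x with max(0, √x − k × gap/2)². Choose one k that best predicts held-out wild-type intervals. Regress intervals on meal-end fullness, strain and their interaction, with mouse random effects, separating light from dark. Slopes estimate delay per gram. Support in mice is exploratory, so check predictions against your observed intervals.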